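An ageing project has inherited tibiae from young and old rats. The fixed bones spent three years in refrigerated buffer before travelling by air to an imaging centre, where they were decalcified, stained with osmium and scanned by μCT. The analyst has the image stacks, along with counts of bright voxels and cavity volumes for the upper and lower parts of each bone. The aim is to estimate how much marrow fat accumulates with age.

Start with what produces a bright voxel. Osmium binds lipid, so the scan records the fat still inside the specimen. This represents the animal's fat only if the marrow has stayed in place.

Let P and D be the original proximal and distal fat volumes, and let V be the proximal cavity volume. If the proximal wall splits and a fraction f of that region's fat escapes, then:

- Measured proximal fat is (1 − f)P.
- Measured distal fat remains D.
- Measured total fat is P + D − fP.
- Measured proximal percentage is 100 × (1 − f)P / V.

The distal value contains no f, so excellent distal staining cannot vouch for the bone. The percentage retains f because the emptied cavity still counts in V. Most importantly, a small P and a large f give the same reading, so an old rat can appear young. There is no established correction for f, and we must instead find the bones whose walls have held.

1. Record storage, transport and batch for each specimen.
2. Blind to age, inspect all cross-sections with the faint cortex visible, before contour interpolation can bridge a gap. Mark a split wall with missing or escaping marrow as ruptured. Sparse stain and narrow vascular canals do not qualify.
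3. Divide the cavity below the growth plate at the tibia-fibula junction. Apply one threshold, and multiply voxel count by voxel volume.
4. Tabulate ruptures by age, sex and handling. Within each age and sex, compare ruptured with intact bones. The equations predict lower proximal and total fat but similar distal fat.
5. Estimate proximal and total fat from intact bones. Retain undamaged distal regions if the comparison agrees, report regional sample sizes and show ruptured bones separately. A group without intact bones yields only lower bounds.

This pattern is known from limited mouse evidence, with neither storage nor flight proven responsible. Step 4 checks whether it holds in these rats.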